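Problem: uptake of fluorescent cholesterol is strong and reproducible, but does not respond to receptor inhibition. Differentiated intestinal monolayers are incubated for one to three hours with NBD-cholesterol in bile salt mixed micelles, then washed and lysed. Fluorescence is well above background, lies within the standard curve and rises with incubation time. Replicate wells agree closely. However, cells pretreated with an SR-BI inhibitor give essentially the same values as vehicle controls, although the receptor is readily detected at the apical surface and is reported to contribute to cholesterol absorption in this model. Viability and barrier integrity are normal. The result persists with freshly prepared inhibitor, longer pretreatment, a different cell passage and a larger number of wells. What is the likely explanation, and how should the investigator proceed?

Most likely, NBD-cholesterol is entering largely independently of SR-BI. The 22-NBD form is more polar than cholesterol and depends little on micelles, so its uptake, probably passive, can hide a large receptor contribution. More wells will not help, and the result does not rule out SR-BI.

The investigator should compare it with tritiated cholesterol or fluorescent 21-methylpyrenyl-cholesterol, which both depend on their carrier, in identical micelles at 5, 15, 30, 60 and 180 minutes, keeping inhibitor present throughout and washing with cold 2 mM taurocholate buffer to remove adsorbed probe. Inhibition of the comparison tracer alone implicates the NBD probe. BODIPY-cholesterol is another nonradioactive alternative but needs the same validation. NBD's behaviour varies between labs, so check its response to ezetimibe and SR-BI knockdown before treating it as a passive control.

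If neither tracer responds, micelles may be sequestering the inhibitor. Blocking DiI-HDL uptake without micelles would confirm that the compound works, and SR-BI knockdown would bypass the delivery problem. If knockdown also has no effect on the comparison tracer, SR-BI probably contributes little here, and NPC1L1 is worth testing with ezetimibe.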